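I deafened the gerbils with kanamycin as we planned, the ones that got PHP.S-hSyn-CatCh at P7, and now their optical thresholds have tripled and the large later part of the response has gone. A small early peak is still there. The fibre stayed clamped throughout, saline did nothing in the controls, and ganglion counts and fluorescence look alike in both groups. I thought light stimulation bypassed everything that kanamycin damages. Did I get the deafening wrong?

Probably not. My best bet is that the deafening worked and removed inner hair cells that were expressing CatCh. hSyn doesn't confine PHP.S expression to neurons, and after neonatal injection in gerbils most inner hair cells can carry the opsin too. Light bypasses hair cells only when it drives the neurons directly, and a hearing ear can give you a mixture. The small early peak would then be the direct response, with the larger, later part arriving through the synapse. Your controls argue against fibre movement, fluid effects and loss of neurons or their opsin.

Labelled hair cells don't always add much to the response, though, so this needs testing. Hair cells also provide background drive that may lower neuronal thresholds. Light can generate sound as well, although that is mainly a concern with short, intense pulses. The other real possibility is that kanamycin impaired the neurons, particularly if applied locally at high concentration, because normal counts don't prove normal excitability.

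Start with what you have. Confirm that acoustic responses are gone, and count reporter-positive inner hair cells in the saline group, counterstained for myosin VIIa. Cut roughly 220 µm vibratome sections perpendicular to the modiolus, which show rows of hair cells together with their neurons, or use organ of Corti whole mounts. Thin mid-modiolar sections catch too few hair cells to rule expression out. Then overlay traces from before and after deafening at equal light power. An unchanged early peak, with the lost component about a millisecond behind it, favours a hair cell contribution. If the early peak shrank too, reduced neuronal excitability remains in play.

The deciding experiment is to block the hair cell synapse with CNQX or kynurenate at the round window in an expressing, hearing animal, using loss of the click-evoked neural response to confirm the block. If that reproduces the change and kanamycin adds nothing, your deafening is fine. If kanamycin reduces it further, check the solution's pH and osmolality and lower the dose. An uninjected hearing animal tests for light-generated sound.

Finally, check that the early peak disappears post mortem, to exclude a light artefact. If it does, and kanamycin proves harmless to the neurons, use the deafened thresholds as your baseline for direct stimulation.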